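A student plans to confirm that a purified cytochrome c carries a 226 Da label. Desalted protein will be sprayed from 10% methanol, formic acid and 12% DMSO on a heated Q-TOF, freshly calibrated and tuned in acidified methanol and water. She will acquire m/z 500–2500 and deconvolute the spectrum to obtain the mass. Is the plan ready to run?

Model answer: Mass-axis drift is covered by the fresh calibration. The sample does contain a solvent missing from the tune, and such additions can move signal between peaks. Despite its low volatility, 5–15% DMSO can lower charge even in acid-unfolded proteins, by two to three near 15%, probably through compaction. Labs' results vary, so anyone preselecting charge states should check them in the actual solvent.

This student preselects none. Her range holds the envelope whether it moves or not, and every charge state gives the same mass through M = z(m/z − 1.007). She should run the plan as written and look for a mass 226 Da above that of unlabelled protein.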